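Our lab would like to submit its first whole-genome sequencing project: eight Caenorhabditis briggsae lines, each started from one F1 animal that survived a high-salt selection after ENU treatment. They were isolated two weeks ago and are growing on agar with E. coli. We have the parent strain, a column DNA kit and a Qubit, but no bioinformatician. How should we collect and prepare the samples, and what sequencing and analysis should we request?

I would freeze each line now and collect DNA from the earliest plates, before making it true-breeding or backcrossing. An F1 can survive through one dominant allele or, occasionally, two interacting recessive mutations, both heterozygous. If one suffices when homozygous, a lethal or sterile partner can disappear as you breed the line. Then single 12 to 20 hermaphrodites, and keep one whose progeny consistently resist salt for two generations.

- Grow each early population and the parent on two or three 9 cm plates until the food is nearly gone.
- Wash three times in M9, rock for 30 to 60 minutes to clear gut bacteria, wash twice more, and freeze a 50 to 100 µl pellet.
- Digest with proteinase K at 56°C until the worms dissolve, treat with RNase A, and purify on your columns. Aim for 500 ng by Qubit.
- Request Illumina 150 bp paired-end reads at 30x or more, about 5 Gb per sample, preferably PCR-free.
- Order alignment to the current C. briggsae reference, SNP, indel and structural variant calling, and parental subtraction. Ask for an annotated spreadsheet retaining heterozygous calls, even those well below 50% of reads, plus FASTQ and BAM files.

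Genes hit by different mutations in independent lines are your best candidates. Flag any line that never breeds true, since its mutation may be homozygous lethal. If a recreated allele protects only homozygotes, check the early sequence for a partner.

Start backcrossing to the parent meanwhile. If no gene stands out, sequencing a pool of 20 to 50 true-breeding resistant F2 families will locate the mutation.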